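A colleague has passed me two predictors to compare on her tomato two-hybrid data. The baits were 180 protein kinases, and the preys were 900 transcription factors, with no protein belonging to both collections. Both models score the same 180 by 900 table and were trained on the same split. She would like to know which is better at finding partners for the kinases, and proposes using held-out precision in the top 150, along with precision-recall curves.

Could either model be collecting easy points from homodimers? That happens when the candidates include proteins paired with themselves. Those pairs are positive much more often than the rest, so favoring them raises precision without finding partners. Here the bait and prey collections share no protein. Every candidate and every held-out positive joins two different proteins, so there is nothing to mask and her proposal measures the right thing.

I'll go ahead with it. I'll remove training pairs, rank the remaining cells for each model, and divide the held-out positives in the top 150 by 150. I'll draw both precision-recall curves over the same candidates and report their areas, with the overall positive rate as the chance level.

As in any network benchmark, I'll include a baseline that multiplies the kinase's training degree by the transcription factor's, to see whether the models improve on picking well-connected proteins. If one model is clearly ahead, I can tell her it is the better partner finder on these data and use its list for retesting.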